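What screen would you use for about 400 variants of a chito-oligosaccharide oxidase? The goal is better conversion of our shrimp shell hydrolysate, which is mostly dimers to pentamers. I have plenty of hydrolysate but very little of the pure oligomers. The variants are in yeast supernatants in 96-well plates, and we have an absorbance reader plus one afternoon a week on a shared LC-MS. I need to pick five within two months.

Screen directly on the hydrolysate with a peroxidase-coupled peroxide assay, then let LC-MS conversion pick the winners.

Start with 10 to 20 µL supernatant in 200 µL at your process pH, containing 0.1 mM 4-aminoantipyrine, 1 mM DCHBS and about 5 U/mL horseradish peroxidase. Follow 515 nm for ten minutes, at process strength and a tenfold lower hydrolysate concentration. Include four parent wells, empty-vector supernatant and substrate-free blanks on every plate. Spend week one checking linearity and recovery of a peroxide spike, since medium and hydrolysate can both suppress the colour.

Screen in duplicate during weeks two and three, then regrow the best 30 in triplicate. Initial rates can favour variants that oxidise only the easiest oligomer, so run these as well-shaken conversions with catalase, quenching at about 2 and 24 hours. Freeze the samples and use three LC-MS afternoons, with HILIC separation, to measure each chain length, starting with pooled replicates. Comparing each substrate peak with its time-zero value avoids needing pure standards.

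Choose five on overall conversion, especially of the oligomers the parent leaves behind. Compare the finalists at matched enzyme concentration to distinguish better catalysis from better secretion, and save the pure oligomers for them. If colour interference persists after dilution, desalt the supernatants or screen by loss of reducing sugar.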